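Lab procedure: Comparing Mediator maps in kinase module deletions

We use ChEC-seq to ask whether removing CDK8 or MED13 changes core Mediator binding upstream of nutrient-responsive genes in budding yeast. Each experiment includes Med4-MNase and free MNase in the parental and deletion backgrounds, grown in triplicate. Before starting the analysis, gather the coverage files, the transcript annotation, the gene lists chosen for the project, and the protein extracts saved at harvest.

1. Examine the controls before taking any ratio. Blot the extracts for both MNase proteins and view the depth-scaled free-MNase tracks together. A deletion can change the control's expression and cutting in ways that outlast scaling. Used as a divisor, a control with twice the signal reports half the binding even when Med4 has not moved.

2. Switch to an internal reference if the bands or tracks differ by genotype. This choice matters most. We use transcription end sites (TESs), which are depleted of nucleosomes, should be free of Mediator, and undergo the same digestion as promoters in that sample. Do not use them if the fusion binds there or the deletion selectively alters their accessibility.

3. Measure two windows per gene in each library. U is the summed signal over 500 bp upstream of the transcription start, and T is the sum over 500 bp centered on the TES. Observe strand, or reverse-strand windows will land inside genes.

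4. Convert to counts per million and average only replicates that agree. Discard genes below the T value at which replicate ratios begin to scatter, because small denominators magnify noise.

5. Record E = log2(U/T) for every strain, followed by D = E(deletion) − E(parent). Negative D indicates weaker upstream enrichment, although it does not measure absolute occupancy.

6. Present free-MNase E beside Med4 E, and never use it as a correction. Its job is to reveal changes unrelated to binding. Look for low, comparable control scores and a distinctly higher parental Med4 score. Make no binding claim when control and fusion shift equally.

7. Test E between genotypes for each project gene list with a Wilcoxon rank-sum test, then retest without TES windows overlapping a neighbor's bound upstream region. Such overlaps put real binding into the denominator.

8. Confirm key findings by ChIP or by rapid depletion that preserves fusion levels. Support for the ratio is thin and does not extend to single genes. Small changes may be missed, and lower signal from a less abundant fusion cannot be assigned to binding alone.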